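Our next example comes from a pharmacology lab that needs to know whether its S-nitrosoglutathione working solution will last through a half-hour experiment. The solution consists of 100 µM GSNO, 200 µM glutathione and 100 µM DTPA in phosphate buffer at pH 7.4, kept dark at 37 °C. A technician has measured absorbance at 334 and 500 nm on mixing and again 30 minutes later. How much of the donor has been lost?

These readings arise because the S-nitroso group absorbs near 334 nm. At this concentration it gives about 0.09 in a one-centimetre cell, and the signal falls in proportion as the group is destroyed. Two readings are enough, provided nothing else develops absorbance there.

That condition can fail when a thiol is mixed with roughly 10 µM selenite or more. Secondary products then push the signal back up after the GSNO has gone, even with 500 nm subtracted, and you need the minimum of a time course. But look at our ingredients. We have donor, glutathione, chelator and buffer. There is no selenite to form those products.

So do the ordinary calculation. Subtract A500 from A334 at each time, after blanking against buffer, and take percent loss as 100 × (A_start − A_30)/A_start. With DTPA binding trace metals and light excluded, expect only a minor loss. Because the signal is small, compare the change with the scatter between replicates. Then report it and decide whether the experiment can tolerate that much.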